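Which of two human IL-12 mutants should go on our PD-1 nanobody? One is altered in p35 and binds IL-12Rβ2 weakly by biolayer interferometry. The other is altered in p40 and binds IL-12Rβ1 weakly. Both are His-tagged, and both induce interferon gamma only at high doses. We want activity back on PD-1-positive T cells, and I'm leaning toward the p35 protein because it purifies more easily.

Choose whichever has lost binding to cells bearing both receptor chains, which will probably be the p40 mutant. Titrate both beside wild type on activated T cells, without the nanobody, detect the His tag by flow, and subtract receptor-negative background. The p35 mutant may still attach through IL-12Rβ1, which your IL-12Rβ2 sensor cannot reveal, leaving the nanobody little to restore. Few designs support this rule, so verify your pick on PD-1-positive cells: the EC50 of an irrelevant-nanobody fusion divided by that of the targeted fusion should be well above one.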